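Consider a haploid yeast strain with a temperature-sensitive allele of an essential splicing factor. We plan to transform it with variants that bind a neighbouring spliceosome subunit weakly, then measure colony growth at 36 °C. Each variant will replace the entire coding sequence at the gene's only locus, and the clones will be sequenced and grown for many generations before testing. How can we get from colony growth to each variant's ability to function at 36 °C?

Start with what produces a colony. Growth depends on the variant, the temperature and any other version of the protein in the cell. To assign a growth difference to the variant alone, we must account for the other two.

When a plasmid supplies the variant, the temperature-sensitive protein may remain. Weak binders can then score lower than they do after its depletion, perhaps through competition for the partner, or perhaps because they are heat-sensitive themselves. Mutants of self-assembling proteins can also score too well. Findings vary between labs, so that arrangement calls for your own check with the resident protein removed.

Here, integration removes the old coding sequence, and subsequent growth dilutes away its product. The variant is the only version left. Holding every plate at 36 °C then fixes the temperature, and any heat sensitivity is part of the performance we want to measure.

It follows that the ordinary comparison is valid. Spot equal dilutions beside a wild-type gene integrated in the same way, and report reduced growth as reduced function at 36 °C.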